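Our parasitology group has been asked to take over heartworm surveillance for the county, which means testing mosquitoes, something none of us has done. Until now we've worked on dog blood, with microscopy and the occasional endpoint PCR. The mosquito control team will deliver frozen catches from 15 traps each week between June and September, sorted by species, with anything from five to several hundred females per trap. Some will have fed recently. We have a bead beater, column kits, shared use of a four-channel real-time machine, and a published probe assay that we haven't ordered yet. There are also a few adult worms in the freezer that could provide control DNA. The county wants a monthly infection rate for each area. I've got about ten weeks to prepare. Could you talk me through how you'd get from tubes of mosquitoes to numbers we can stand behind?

I'd test pools by probe qPCR and estimate infection rates from the pool results. Order the assay now, checking that it distinguishes Dirofilaria immitis from other local filariae.

- In weeks 1 to 3, run a dilution series of worm DNA, aiming for 90 to 110% efficiency. Handle worms well away from mosquito work.
- In weeks 4 to 7, bead-beat pools, digest with proteinase K and column-extract, staying within the kit's tissue limit. Spike negative pools with a few microfilariae from dog blood to check sensitivity, and put an exogenous extraction control in a second channel.
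- In weeks 8 to 10, rehearse with blinded pools.
- In season, pool up to 25 females by species, trap and week, recording exact counts. Exclude blood-fed females, which may merely contain ingested microfilariae. Cap pools per trap to suit your budget.
- Run duplicates with extraction blanks, water and a weak positive. Retest inhibited pools at 1:10, repeat discordant ones and sequence early positives.

Report maximum likelihood estimates per 1,000 females with 95% intervals, by species, area and month, using PooledInfRate or PoolTestR. Warn the county that small catches say little: zero positives among 100 mosquitoes is compatible with about 3% infection.

Whole mosquitoes tell you about infection. If the county wants transmission risk, heads and thoraces are a better proxy.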